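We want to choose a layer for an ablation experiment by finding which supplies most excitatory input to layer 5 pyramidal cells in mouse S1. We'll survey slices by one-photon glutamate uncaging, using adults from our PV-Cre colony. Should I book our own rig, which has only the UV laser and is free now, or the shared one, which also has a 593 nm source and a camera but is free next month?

Your choice rests on a ranking, obtained by stimulating everything in each location. Where that also wakes a quick local suppressor, each location is handicapped by a different amount, and the strongest source may not come first.

In your slices, parvalbumin (PV) interneurons will fire earliest and probably prevent some excitatory cells from firing. Standard maps miss input as a result, apparently more from layer 4 than from layers 2/3. In a close contest, you might ablate the wrong layer.

Book the shared rig, because its yellow light lets you silence PV cells momentarily, without the epileptiform activity that a GABA-A blocker would cause. Inject Cre-dependent eNpHR3.0 virus 2–4 weeks before your slot, and check that it labels every candidate layer. Illuminate from 7 ms before until 60 ms after each flash, after confirming that this stops labeled cells from spiking. Collect maps with the yellow light on and off in each neuron, and rank the layers on the silenced ones.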